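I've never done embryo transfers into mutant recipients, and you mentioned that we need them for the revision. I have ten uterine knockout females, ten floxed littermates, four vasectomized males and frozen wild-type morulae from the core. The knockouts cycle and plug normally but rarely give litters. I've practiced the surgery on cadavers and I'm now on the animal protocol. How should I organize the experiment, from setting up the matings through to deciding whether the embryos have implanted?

Transfer into day 3 pseudopregnant uteri (plug is day 1), running both genotypes in each session.

1. Confirm the males are sterile, and practice on live wild types until transfers implant reliably.
2. Pair one estrous female per male, staggering matings over several weeks.
3. On day 3, thaw morulae, recover them in KSOM for two hours, and randomize healthy ones between genotypes.
4. Under anesthesia and analgesia, transfer six per horn in minimal medium. Budget 240 plus thawing losses.
5. On day 6, since thawed embryos can lag, inject 100 µl of 1% Chicago Sky Blue intravenously. Euthanize after three minutes and count bands.
6. Flush bandless horns. Recovered blastocysts indicate failed implantation, whereas empty horns are inconclusive.

Compare the fraction implanted per female. If knockouts implant normally, examine day 8 for decidual failure.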